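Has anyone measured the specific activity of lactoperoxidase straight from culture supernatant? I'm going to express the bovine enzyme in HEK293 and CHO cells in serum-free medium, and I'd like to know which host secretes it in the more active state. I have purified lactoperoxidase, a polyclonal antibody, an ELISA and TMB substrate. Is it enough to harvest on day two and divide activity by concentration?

First find out whether your enzyme keeps its activity while it sits in the culture. Its relative, human myeloperoxidase, does not. When HL60 or T47D cells secrete it, hydrogen peroxide in the medium inactivates it beyond recovery, even with serum around. ELISA still sees the protein, and the loss varies enough between lines to change their ranking. Growing the cells with catalase prevents nearly all of it.

That protection hasn't been established for lactoperoxidase, your hosts or serum-free medium, but I wouldn't assume you are exempt from the loss. I would run this check.

1. Split each host into two cultures. Grow one in your normal medium and one with catalase for 48 hours, giving each fresh medium of its own kind at 24 hours. A reasonable first guess is 0.5 µM. Having it there during growth matters most, since a late addition cannot revive enzyme.
2. Add 50 nM catalase to every harvest, including the untreated ones.
3. Capture the lactoperoxidase on high-binding plates and wash well, because catalase would use up the peroxide in your substrate. Borrow the myeloperoxidase conditions to start, coating with your antibody at 2 µg/mL and developing with TMB for 30–45 minutes.
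4. Run catalase-containing medium by itself to reveal background, and spiked with purified lactoperoxidase to reveal catalase carryover.
5. Measure antigen in wells that have not been through the activity reaction. Calibrate both assays with your purified enzyme, then divide activity by antigen.

The outcome tells you whether catalase helps, though not the reason. If treated and untreated cultures both match the purified standard, stay with your normal medium. If both are low, confirm that your catalase works and try more before hunting for other explanations. If catalase raises specific activity in either host, include it throughout culture for both and compare them on that basis.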